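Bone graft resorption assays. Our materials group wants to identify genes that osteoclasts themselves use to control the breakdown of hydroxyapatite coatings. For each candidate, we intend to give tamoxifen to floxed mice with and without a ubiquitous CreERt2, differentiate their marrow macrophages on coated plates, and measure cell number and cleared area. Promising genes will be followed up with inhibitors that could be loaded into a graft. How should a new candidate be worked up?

Run a second arm in which the gene is deleted after isolation. Marrow from a body-wide knockout can yield extra osteoclasts even when deletion in cultured macrophages changes neither differentiation nor resorption detectably. How many genes behave this way is unknown, so check each candidate.

1. Reserve floxed mice, with and without CreERt2, that have never had tamoxifen. Their cells will have developed with the gene intact. If paralogues might compensate, use a line that deletes them together.
2. Grow marrow for three days on non-treated dishes in alpha-MEM with 15% fetal bovine serum, 1x GlutaMAX, 1x penicillin-streptomycin and 30 ng/mL M-CSF. Keep M-CSF present throughout, as the macrophages depend on it.
3. Replate into six-well plates for three days to expand the cells.
4. Treat half of each preparation with 300 nM 4-hydroxytamoxifen and half with vehicle for three days. Including both genotypes separates gene loss from drug effects.
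5. Give fresh medium for three days, then confirm deletion by genomic qPCR or immunoblot. An unchanged phenotype is informative only if the gene is gone.
6. Seed 2,000 cells per well in 96-well plates with 50 ng/mL RANKL, feeding every three days. Keep M-CSF-only wells to establish background.
7. Read hydroxyapatite resorption at seven days. Measure TRAP-positive multinucleated cells and secreted TRAP in parallel wells at 10–14 days, so that both function and differentiation are covered.
8. Try any inhibitor on deleted cells. An effect that persists there does not require your gene.
9. Compare the arms, each against identically treated Cre-negative controls. With only the animal arm, record altered osteoclast-forming capacity. If both were run but only the animal arm shows the phenotype, record no detectable role from macrophages onward, and explore earlier stages with mixed marrow chimeras or an early-acting, lineage-restricted Cre. If both show it, advance the gene with support for an intrinsic role.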